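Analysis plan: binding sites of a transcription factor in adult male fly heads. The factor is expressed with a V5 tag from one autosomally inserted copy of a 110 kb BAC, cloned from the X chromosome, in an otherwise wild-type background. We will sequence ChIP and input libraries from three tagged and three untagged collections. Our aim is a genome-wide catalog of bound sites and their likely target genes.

**Rationale.** Tagged males carry two copies of the cloned X interval, whereas controls carry one. Reads from both copies align to the X, so input subtraction should leave twice the usual background difference there. Spurious calls may therefore fill the interval, pass the untagged comparison and recur in every collection. Our primary catalog will exclude it by default.

**Boundaries.** We will place the whole clone on our assembly from its end sequences, and confirm the limits against the raised coverage in tagged input.

**Calling and diagnosis.** We will compare ChIP/input ratios between genotypes, since ratios cancel dosage in principle. We will still count the surviving calls within the clone and compare them with N × L/G, where N is all calls, L is 110 kb and G is the mappable genome length. Flanking 110 kb windows will show how much clustering is normal locally.

**Exclusion.** All calls within the boundaries will be set aside, irrespective of significance or replicate agreement. We will consider merely flagging them only if their initial density and motif frequency are both unremarkable.

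**Restoration.** The motif will be derived from calls elsewhere in the genome. Each excluded call will need independent support to be restored, normally a strong match near a distinct summit. Randomly placed windows of matching size inside the clone will show how often such matches occur by chance. If they are common, a match alone will not qualify. Other calls will be labeled unresolved, with no exemption for the factor's own promoter.

**Verification.** We will check that the final catalog has no excess ending at the clone's edges and that excluded calls are depleted of the motif. Support for this procedure is limited, with neither the dosage mechanism nor ratio-based calling directly tested, and genuine sites without motifs may be missed.

**Reporting.** Gene assignment and functional enrichment will follow only after these steps. We will publish the interval with every excluded and restored call.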